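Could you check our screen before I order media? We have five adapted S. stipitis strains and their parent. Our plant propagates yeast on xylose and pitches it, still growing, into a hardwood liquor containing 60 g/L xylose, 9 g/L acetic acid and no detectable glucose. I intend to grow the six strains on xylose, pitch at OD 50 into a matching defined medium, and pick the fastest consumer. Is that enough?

Go ahead with xylose-grown inocula and rank the strains as you propose. The seed sugar becomes a concern when production cells consume glucose first and must then induce xylose metabolism under acid stress. A pre-induced screen can then overlook strains that switch well. Your plant grows its yeast on xylose and sends it into liquor without glucose, so that switch never occurs. A glucose-grown set would not help you choose.

Harvest all six at the same growth stage with xylose remaining, wash them, and pitch promptly. Use independent replicate cultures, and hold pH and aeration equal, since pH changes how strongly acetic acid inhibits.

Calculate specific uptake as the fall in xylose concentration divided by the product of elapsed time and mean biomass concentration. Use the same interval for all strains, from pitching to a point before the fastest finishes. Compare each with the parent and record ethanol yield.

Finally, run the best two in the actual hardwood liquor, and check their rates per liter as well as per gram before committing.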